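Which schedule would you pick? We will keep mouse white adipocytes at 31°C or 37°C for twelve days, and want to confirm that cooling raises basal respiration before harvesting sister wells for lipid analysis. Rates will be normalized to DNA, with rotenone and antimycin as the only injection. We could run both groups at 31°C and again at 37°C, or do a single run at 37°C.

Most people would worry about cell numbers drifting over twelve days, but your DNA normalization covers that.

The subtler issue is that a shared condition can disadvantage samples prepared for another, much as a fusion assay scheduled for an intact receptor undersells a shortened, peptide-repaired one. To mislead, though, the condition must distort the comparison you need. In cool-adapted adipocytes, 37°C can mask the higher FCCP-stimulated maximum, giving a false impression of unchanged capacity and lost reserve.

You are asking only about basal respiration, and its roughly 2.5-fold increase appears at either assay temperature. Take the single run at 37°C. Equilibrate both groups for about 90 minutes without CO2, subtract each well's rotenone/antimycin-resistant rate from its initial rate, and compare the normalized values.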